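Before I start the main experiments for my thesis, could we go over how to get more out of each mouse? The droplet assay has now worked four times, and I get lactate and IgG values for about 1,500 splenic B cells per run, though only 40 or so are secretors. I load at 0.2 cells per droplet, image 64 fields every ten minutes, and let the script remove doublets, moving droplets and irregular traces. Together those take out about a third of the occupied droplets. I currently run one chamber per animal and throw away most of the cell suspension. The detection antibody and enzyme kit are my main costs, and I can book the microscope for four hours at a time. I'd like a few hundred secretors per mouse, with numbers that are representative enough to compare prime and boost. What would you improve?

I'd image more droplets per chamber and run three chambers per mouse, after checking that your rejected traces aren't skewing the sample. At your 2.7% secretor frequency, 300 secretors means about 11,000 usable cells.

1. Review what the script rejects. Doublets explain only about ten points of your one-third loss. Better sealing should reduce movement, and some irregular traces may be strong secretors saturating the assay. If your probe is Alexa Fluor 647, others may be fading, since B cells plus lactate mix can destroy that dye, apparently by oxidation. Fading varies with immunization and dropping those cells favours low lactate producers, so either loss could bias prime against boost.
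2. Image more fields, since you've already paid for those droplets. Time a scan and aim for about 128 fields within the ten minutes, if the chamber allows. A lower magnification also works, provided weak secretors remain detectable and you recalibrate.
3. Raise loading to 0.3 cells per droplet. That gives about 35% more single cells for the same reagents, while multiples rise only from 10% to 14% of occupied droplets.
4. Run three chambers in succession, allowing about an hour each plus changeover. Keep the cells on ice, then wash and encapsulate each aliquot just before imaging so that antibody and lactate don't accumulate. Make only enough emulsion to fill the chamber, and compare the first and last runs for drift.

The last three changes together should give roughly 320 secretors per mouse. Try them on one boosted pilot animal, with and without the kit, then fix the settings and thresholds. Flag cells whose whole-droplet probe intensity loss exceeds the median plus three standard deviations of occupied, kit-free droplets. Keep their lactate values, record their IgG as unmeasurable and report that fraction per condition. If many fade, run one chamber per mouse without kit for your IgG comparison.

If you can't scan more fields, or primed mice yield too few secretors, use CD138 magnetic enrichment. It gives many more secretors per chamber but can favour CD138-high cells, so keep one unenriched chamber for frequencies and check that lactate rates hold up. Also check your current B cell kit, because cocktails containing anti-CD43 remove plasmablasts.

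Use the spare suspension for ELISpot and flow cytometry as an independent check on frequency. Finally, interleave prime and boost animals across days and treat the mouse as the replicate. Beyond a few hundred secretors each, extra mice help more than extra cells.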